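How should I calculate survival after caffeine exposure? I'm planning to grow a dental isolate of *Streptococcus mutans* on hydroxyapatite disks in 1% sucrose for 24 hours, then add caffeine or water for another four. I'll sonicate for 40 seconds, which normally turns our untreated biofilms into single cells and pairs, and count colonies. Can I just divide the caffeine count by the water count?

A colony grows from whatever lands on the agar, whether that is one cell or a clump of hundreds. Your ratio therefore measures survival only if both groups break up equally well.

Within four hours, caffeine can make sucrose-grown biofilms so cohesive that sonication sufficient for controls leaves large aggregates. This is known in a UA159 derivative overexpressing *irvR*. For your isolate it is a risk, and one worth checking once.

Put about three caffeine disks and three water disks through your 40 seconds. Under a microscope, look for clumps in the liquid and residue on the disks. If both are similarly scarce in the two groups, go ahead and divide.

Otherwise, first try adding sonication in increments. Image and plate both groups after each, because extra sonication can damage cells. Adopt, for every disk, the shortest time that disperses the more stubborn group without reducing viability. If there is no such time, drop the colony ratio and use an assay that doesn't require single cells.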